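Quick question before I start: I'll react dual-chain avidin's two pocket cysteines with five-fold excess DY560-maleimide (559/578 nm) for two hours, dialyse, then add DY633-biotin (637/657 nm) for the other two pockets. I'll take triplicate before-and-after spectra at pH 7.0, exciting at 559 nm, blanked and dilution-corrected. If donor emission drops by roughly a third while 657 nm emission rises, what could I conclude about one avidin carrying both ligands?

I'm treating this as a standard energy transfer experiment, a method established with dyes held a few nanometres apart on dilute, soluble molecules. It relies on spectral overlap, separate molecules staying far apart, and the donor having no other strong reason to dim. These dyes overlap suitably, and avidin's pockets are roughly 2 to 3.5 nm apart, within a typical transfer range.

I first wonder about direct excitation of DY633 at 559 nm. That could supply some of the 657 nm rise, but it cannot remove a third of the donor emission. Absorption by the added dye could dim the donor, although a loss that large needs an absorbance of roughly 0.2 to 0.4, far above what submicromolar dye gives.

Could the dyes be on different avidins? At even micromolar concentration, molecules are roughly 100 nm apart, so transfer between them would require substantial aggregation, which I have no particular reason to expect.

I also consider whether filling the other pockets changes the donor's environment or displaces it. A covalently attached dye cannot be competed off, dialysis should remove most unreacted dye, and avidin changes shape little on binding biotin. Adding unlabelled biotin to a parallel sample would check this easily.

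I would conclude that the paired changes are good evidence of energy transfer, and therefore that at least some avidin molecules carry both the maleimide dye and the biotin dye. I wouldn't infer that all four pockets are filled or that a third of the molecules carry both, because the drop combines occupancy with transfer efficiency.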